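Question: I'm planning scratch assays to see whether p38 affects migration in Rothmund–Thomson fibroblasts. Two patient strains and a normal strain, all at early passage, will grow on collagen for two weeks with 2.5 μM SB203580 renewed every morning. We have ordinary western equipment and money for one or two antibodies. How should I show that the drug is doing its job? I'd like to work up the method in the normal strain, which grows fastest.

Best answer: Be careful about developing a test in one kind of cell and relying on it in another. Each step between a drug's target and the thing you measure is a place where other inputs can enter, and those may be minor in the convenient cells but dominant in the ones you care about.

For p38, the customary choice is phospho-HSP27 (Ser82), two steps down. It would probably pass your work-up, because SB203580 reduces it in normal fibroblasts. Yet in Rothmund–Thomson cells it can remain as strong as ever while p38 is blocked, a thinly documented behaviour with no known mechanism. You would think the treatment had failed and distrust good migration data.

Buy an antibody to total MK2, the kinase that p38 itself activates. From all three strains, collect vehicle and drug dishes while they are still cycling, before they reach scratching density. Run the gel to spread out 45–50 kDa, keeping the loading control clear of that region. Cells given 30 μM anisomycin for 45 minutes should help you locate the slower, activated band. Your evidence of inhibition is a doublet in vehicle that becomes the lower band alone under drug.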